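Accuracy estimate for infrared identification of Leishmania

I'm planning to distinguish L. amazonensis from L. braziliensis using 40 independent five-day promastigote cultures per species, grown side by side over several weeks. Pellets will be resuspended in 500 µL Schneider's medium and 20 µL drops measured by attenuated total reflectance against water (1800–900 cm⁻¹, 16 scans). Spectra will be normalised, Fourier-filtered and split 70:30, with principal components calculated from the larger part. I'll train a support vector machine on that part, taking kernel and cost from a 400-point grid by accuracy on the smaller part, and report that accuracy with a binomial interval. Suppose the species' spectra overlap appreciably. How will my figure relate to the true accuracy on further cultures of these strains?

Your 80 cultures become 56 training spectra and 24 held-out spectra. Growing the species side by side limits batch confounding, and calculating principal components from the training set keeps that step clean. The held-out spectra then take on two jobs, however: they choose the winning model and provide its reported score.

Sensitivity to kernel and cost is not itself a fault, since well-chosen settings can generalise. The trouble is that you keep the highest of 400 noisy scores and discard the rest. With overlapping species, different settings will classify borderline spectra differently. Each spectrum is worth about four percentage points, and at a true accuracy of 75% the standard error is about nine points. Many grid settings will behave almost identically, which limits the inflation, but the winner needs only one or two lucky calls to gain four to eight points.

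Your figure will therefore probably overestimate accuracy on further cultures, by roughly five to ten points. The binomial interval will not correct this, because it assumes a classifier chosen independently of those 24 spectra, and it will be shifted upwards too. Choose the settings by cross-validation within the 56, refitting the components in each fold, then score the 24 once. Alternatively, use nested cross-validation on all 80 for a steadier estimate.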